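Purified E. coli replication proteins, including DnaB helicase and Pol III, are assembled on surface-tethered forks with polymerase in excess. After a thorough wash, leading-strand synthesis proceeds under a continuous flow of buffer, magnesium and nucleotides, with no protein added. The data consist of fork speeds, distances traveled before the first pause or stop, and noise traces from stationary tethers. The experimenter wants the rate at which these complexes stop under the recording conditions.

Run length needs careful interpretation when free polymerase is present, since even inactive molecules might either displace the resident enzyme or stabilize the helicase. The stopping rate is then k₀(c) + k_ex·c, where both the spontaneous and displacement terms vary with free concentration c. Here the excess was washed out and the flow carries no protein. Thus c is zero, and the familiar single-rate treatment is appropriate.

A fork moving at speed v takes time dx/v to cover a distance dx. Its chance of stopping in that interval is k₀·dx/v. The fraction still running at distance x is therefore

S(x) = exp(−k₀x/v),

which has characteristic length L = v/k₀.

Set a detection threshold d from the stationary tethers. An exponential has no memory, so runs exceeding d have mean length d + L. Provided that the template is much longer than the runs, average those exceeding d, subtract d, and calculate

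k₀ = v/L.

Check that log survival is roughly linear, and resample forks for an uncertainty. No competitor comparison is needed to report this rate.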